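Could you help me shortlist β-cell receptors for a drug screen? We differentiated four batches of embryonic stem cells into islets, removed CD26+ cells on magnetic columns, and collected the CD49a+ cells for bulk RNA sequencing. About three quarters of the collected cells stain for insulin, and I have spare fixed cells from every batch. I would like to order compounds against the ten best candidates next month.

The usual approach ranks receptors by expression, but it credits every transcript to β cells. Somatostatin-producing δ cells can accompany them through this sort, making up perhaps a sixth of the sample. Labs report mixed results, so check your batches first.

Co-stain your spare cells for insulin and somatostatin, with DAPI. Glucagon or SLC18A1 would leave δ cells unidentified. Count several hundred cells per batch and divide somatostatin-only cells by all nuclei. If that share is substantial, co-stain each candidate receptor with both hormones, and order compounds only for those present in β cells.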